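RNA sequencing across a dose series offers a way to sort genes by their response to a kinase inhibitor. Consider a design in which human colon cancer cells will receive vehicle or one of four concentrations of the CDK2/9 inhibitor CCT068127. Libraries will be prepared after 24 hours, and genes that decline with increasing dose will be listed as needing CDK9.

Several doses at one time cannot reveal a response that has come and gone. In such cells, CCT068127 lowers MCL1 mRNA within hours, yet the transcript rebounds within a day while Ser2 phosphorylation of RNA polymerase II remains low. The list could therefore omit a responsive gene even with a convincing blot beside it.

Prepare RNA and protein at roughly three hours as well as at 24, with vehicle cultures for both. Measure phospho-Ser2 at each dose, ideally alongside total polymerase. Use a validated normalisation, such as spike-in RNA added per cell, because inhibition can depress housekeeping transcripts as well.

Set aside doses that never lower phosphorylation, then judge each gene separately. Retain the 24-hour value where suppression is equally strong and the expression change persists. Where phosphorylation recovers, or the change weakens, reverses or arises only late, report an effect of extended exposure without naming a mechanism. For conflicting samples, the earliest library with verified inhibition is the first one to try for direction. Take those candidates forward to genetic depletion of CDK9, with protein loss quantified.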